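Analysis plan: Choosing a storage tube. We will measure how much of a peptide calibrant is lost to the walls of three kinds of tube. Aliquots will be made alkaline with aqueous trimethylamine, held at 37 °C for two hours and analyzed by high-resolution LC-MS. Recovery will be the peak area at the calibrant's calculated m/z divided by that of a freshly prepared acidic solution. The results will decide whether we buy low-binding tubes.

Chemical modification could be mistaken for adsorption here. Even fresh or distilled trimethylamine can carry formaldehyde, which adds 12.000 Da to peptide N-termini and drains the monitored peak. Triethylamine and tripropylamine similarly add 26 and 40 Da.

We will therefore mix n-propylamine into the base at 7–9 mol% of the trimethylamine and wait 20 minutes at room temperature before adding peptide. Because yields in dilute base are unmeasured, we will inspect m/z + 12.000/z in amine-free, untreated and pretreated aliquots. We will calculate recovery from pretreated aliquots once they show no adduct.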